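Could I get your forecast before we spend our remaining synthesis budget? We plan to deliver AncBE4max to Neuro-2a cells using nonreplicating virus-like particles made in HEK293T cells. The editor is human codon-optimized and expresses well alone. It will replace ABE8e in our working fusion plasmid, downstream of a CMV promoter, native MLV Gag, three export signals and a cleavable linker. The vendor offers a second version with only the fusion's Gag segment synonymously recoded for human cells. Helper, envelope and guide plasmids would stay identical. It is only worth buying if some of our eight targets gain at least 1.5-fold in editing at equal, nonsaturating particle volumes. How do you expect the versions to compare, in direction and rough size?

Synonymous recoding leaves the protein unchanged, so any difference has to begin with the RNA in the producer cells. The promoter, linker, envelope and guide are shared. The three export signals are also shared, and it helps to remember that they move the finished protein out of the nucleus. They do nothing for its messenger RNA.

Native gag does more than encode a shell. Its sequence evolved within a full viral RNA, where other elements help it escape splicing, leave the nucleus and be translated. Placed behind CMV without those elements, it can express poorly. Since Gag and the editor share one transcript, that handicap would apply to the whole fusion. Good expression of the editor alone therefore does not settle the matter. Your working ABE8e construct shows that native Gag is adequate, but leaves room for improvement.

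Could recoding remove something useful? The start of gag contributes to RNA packaging, but the core signal lies upstream, and these particles deliver their editor as protein, so little should be lost. More fusion could also upset the balance with helper Gag-Pol, which supplies the protease and supports assembly. That is the main risk to a gain. However, AncBE4max is larger than ABE8e and carries two glycosylase inhibitor domains, so I think too little fusion is likelier than too much.

Now follow the extra protein into the assay. At equal volumes, both better loading and more editor-bearing particles count, and below saturation they should increase editing. Targets limited by sequence context or repair will respond less, but you need only some of the eight to improve.

I expect the recoded version to edit better, typically by about 1.5-fold, with the most responsive targets near twofold and others barely changed. I would buy it. This is a forecast from mechanism, and I put the chance that some targets meet your threshold at about two in three.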